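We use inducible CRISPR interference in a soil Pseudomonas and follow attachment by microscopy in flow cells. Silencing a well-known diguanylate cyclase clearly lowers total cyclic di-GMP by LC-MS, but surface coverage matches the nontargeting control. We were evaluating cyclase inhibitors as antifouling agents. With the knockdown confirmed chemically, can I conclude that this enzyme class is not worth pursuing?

No. Your guide silences one gene, and pseudomonads typically encode many diguanylate cyclases. LC-MS reports their pooled output, so a minor contributor could govern attachment without noticeably moving that number. The two PPK1s of Acinetobacter baumannii show a similar split, with PPK1B sustaining bulk polyphosphate and PPK1A supporting biofilm.

List the cyclases in your strain by protein similarity and design specific guides for each. Verify silencing by transcript level, because requiring a drop in cyclic di-GMP could eliminate the very strain you need. Then measure coverage and nucleotide separately for every knockdown, using cultures with matched histories. If no single knockdown matters, silence copies together. Confirm hits with an independent guide or a complemented deletion, watching for effects on downstream genes.

Given an inhibitor verified against the isoforms, compare it with vehicle in each strain. A thorough knockdown of the relevant copy should mimic treatment and show little further response, with coverage still above the detection floor.

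Laboratories have had mixed results with such splits, so establish whether yours has one before judging the class.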